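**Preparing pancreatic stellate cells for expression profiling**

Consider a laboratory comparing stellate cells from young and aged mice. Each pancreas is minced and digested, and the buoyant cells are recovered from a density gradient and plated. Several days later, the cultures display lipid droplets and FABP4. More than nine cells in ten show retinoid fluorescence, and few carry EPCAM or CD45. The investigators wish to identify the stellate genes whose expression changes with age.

Such cultures arise from a digest of the entire organ, including its mesothelial covering. Mesothelial cells can accompany stellate cells, probably because their densities are similar, and may form roughly a third of a culture that passes all these checks. Both populations express Fabp4, Pdpn and Pdgfra. An apparent age effect may therefore be a difference in composition, and the essential safeguard is to measure mesothelium itself.

1. Sample at the stage intended for profiling, since proportions can shift in culture.
2. Stain one aliquot for both GPM6A, a mesothelial marker, and SCA1, a fibroblast marker. Express each count as a fraction of all nucleated cells.
3. Assay mesothelial Msln and Upk1b and fibroblast Dpt and Ly6a by qPCR. Krt19 cannot distinguish ducts from mesothelium.
4. Where mesothelium is appreciable, sort for retinoid-positive, F4/80-negative, SCA1-positive cells. Exclude CD31 and CD45 as well, because endothelium and some leukocytes bear SCA1. CD105 may provide supporting evidence, but selecting on LY6C or DPP4 captures only fibroblast subsets.
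5. Stain and assay the sorted cells again. Look for a sharp loss of Msln and Upk1b with retention of Dpt. In the absence of a validated standard, aim initially for at least 90% SCA1-positive and less than 5% GPM6A-positive cells.
6. Compare Acta2 between sorted and unsorted cultures, as the procedure may cause activation.
7. Examine the sequencing results. Substantial Msln and Upk1b in a bulk library signal a mixture. In single-cell data, remove Dpt-negative clusters expressing these genes before reclustering into stellate subtypes.

The one-third estimate rests on sparse evidence, and staining may give a lower figure than sequencing. Fresh isolates and older animals may also differ, so each laboratory should determine its own fraction in both groups. The gate cannot be carried over to human tissue, because SCA1 has no direct human ortholog.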